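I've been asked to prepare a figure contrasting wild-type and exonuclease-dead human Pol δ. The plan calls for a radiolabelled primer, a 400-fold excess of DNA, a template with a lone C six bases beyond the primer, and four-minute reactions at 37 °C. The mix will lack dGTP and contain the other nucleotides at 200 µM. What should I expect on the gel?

I'd be offering the enzymes just one place to go wrong. The gap between an editing and a non-editing enzyme depends on how often that particular error gets edited, and needn't reflect editing in general. A mistake that usually survives would leave hardly any gap.

My mistake would be made opposite C. I know that the related Pol ε can cross C under these conditions about equally well with or without its exonuclease. It chiefly puts in A, which possibly goes uncorrected. Reports from different labs are mixed, though, and I can't assume that Pol δ follows suit. I might get the faint wild-type band that the figure is meant to show, but I might get two strong bands and wrongly write off a good preparation.

Since C may hide proofreading, I'll check it beside templates with a single A, G or T, dropping dTTP, dCTP or dATP in turn. I'll retain the DNA excess and the 200 µM nucleotides, take a sample each minute, and calculate full-length product as a percentage of full-length plus stalled. The figure will use a template that gives steady, clearly different percentages.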